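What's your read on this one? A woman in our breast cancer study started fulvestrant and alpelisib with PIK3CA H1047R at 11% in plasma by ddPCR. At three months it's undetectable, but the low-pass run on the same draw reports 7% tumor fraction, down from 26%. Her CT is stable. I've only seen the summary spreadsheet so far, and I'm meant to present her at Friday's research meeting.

She has probably had a real molecular response, but the 7% could be background or remaining tumor, so see the copy number plots before presenting. At baseline, 11% VAF against 26% tumor fraction fits a heterozygous mutation in most of the tumor. A true 7% should therefore give about 3% VAF, but only if the remaining cells carry H1047R. A negative at one locus doesn't cap tumor fraction.

Ask what your pipeline gives for held-out healthy donors and known low-burden patients. Some pipelines fall to zero, while others plateau near 5%, which would make 7% unconvincing.

Put the two plots side by side. If the baseline gains and losses are gone and the new profile is flat or wavy, the software has probably fitted noise. Check the alternative solutions and rerun as diploid with low tumor fraction starting values, though a floor can survive this.

If clear segments remain, especially with new ones, and 7% is well above your floor, a PIK3CA wild-type population may be persisting under alpelisib. Stable CT fits either explanation. A plasma panel with matched white cells, covering TP53, ESR1, PTEN and any known truncal mutations, would test this.

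Also check the ddPCR wild-type droplet counts and positive control. A few thousand wild-type copies rule out low input, whereas a nearly empty well needs repeating. If the copy number profile looks like someone else's, compare SNP genotypes between the libraries.

For Friday, show both plots with the droplet counts and your floor. If you can't get them in time, say "H1047R undetectable, residual tumor fraction unconfirmed," and leave resistance as a question for the next draw.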